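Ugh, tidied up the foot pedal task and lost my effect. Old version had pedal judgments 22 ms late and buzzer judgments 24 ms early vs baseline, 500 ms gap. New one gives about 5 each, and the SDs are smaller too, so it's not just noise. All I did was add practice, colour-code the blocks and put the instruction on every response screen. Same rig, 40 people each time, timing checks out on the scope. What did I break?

Probably nothing. My bet is that most of the old effect came from people occasionally judging the wrong event, and your clearer instructions stopped them. With a 500 ms gap, mix-ups on just 4 to 5% of trials move each mean 20 to 25 ms towards the other event. That would explain the symmetry, the larger SDs and why those particular changes mattered.

You can check this in the data you already have.

- Plot pooled, untrimmed trial errors relative to each person's baseline. Look for small bumps near +500 ms for pedal judgments and -500 ms for buzzer judgments in the old version, especially just after block changes.
- Fit each person's trials with a mixture allowing for wrong event reports. Compare it by AIC with no shift and with a causal inference model, which allows real binding on some trials. Expect higher error rates in the old version, and closer agreement between versions without the people best fitted by mix-ups. Report results both ways. Medians are a quicker check, but also hide intermittent binding.
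- If the old main peak itself moved, or causal inference fits better, practice or reminders may have reduced real binding by focusing attention on one event. Test that by varying practice alone, particularly if it included accuracy feedback.

Keep the new version, and put a confidence interval on the remaining 5 ms, since even 1% mix-ups could produce that. If you need a stronger effect, try a 250 ms gap with freely timed presses, plus a finger keypress condition as a positive control. If the old result has been shared, follow it up with the reanalysis.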